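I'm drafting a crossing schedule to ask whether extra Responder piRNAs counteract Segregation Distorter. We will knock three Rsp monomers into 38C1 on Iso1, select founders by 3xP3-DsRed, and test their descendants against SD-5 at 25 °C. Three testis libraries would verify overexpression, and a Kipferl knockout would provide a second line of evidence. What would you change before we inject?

Above all, make DsRed removable. Left in this insertion, it masks suppression of SD-Mad, and your libraries would show overexpression without warning you.

Add flanking loxP sites now. After transformation, cross to Cre and keep two or three independent lines in which PCR shows Rsp present and DsRed absent. Assay them in a single background beside the marked allele and a parental chromosome that has also been through Cre. Add an empty insertion without a marker, because the Rsp insert reduces cluster output by around a fifth.

Next, include SD-Mad. SD-5 does not deplete Rsp small RNAs and is unaffected even by the excised allele. Any negative result applies only to that haplotype and dose.

For Kipferl, budget for replicated small RNA libraries from testes of the actual drive genotype. Its loss raises Rsp piRNAs in ovaries, but a testis increase remains uncertain, and other repeats change too. It counts as support only if those libraries show a rise.

Revise the donor, and schedule the decisive crosses after excision.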